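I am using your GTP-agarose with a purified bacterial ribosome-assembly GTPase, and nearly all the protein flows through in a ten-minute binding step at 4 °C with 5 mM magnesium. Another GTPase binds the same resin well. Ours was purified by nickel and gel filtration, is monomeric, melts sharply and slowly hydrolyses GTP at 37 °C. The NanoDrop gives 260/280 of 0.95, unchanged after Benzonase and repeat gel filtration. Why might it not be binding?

Your GTPase most likely co-purified with GDP or GTP still in its site. Pure protein has a 260/280 near 0.6, and tightly bound nucleotide survives Benzonase and gel filtration. Cold and magnesium both slow its release.

To confirm, heat-denature an aliquot, spin, and look for a supernatant peak near 253 nm. Then try these in order:

- Incubate with resin and 5 mM EDTA, without magnesium, for 30 to 60 minutes at 25 °C, then add 10 mM magnesium before washing.
- Strip the nucleotide with alkaline phosphatase, then remove the enzyme by gel filtration, since it attacks the resin's GTP. Add 10% glycerol and work promptly, as empty GTPases can aggregate.

If the ratio falls but binding still fails, the linker may obstruct binding, so try another attachment position or mant-GDP in solution.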